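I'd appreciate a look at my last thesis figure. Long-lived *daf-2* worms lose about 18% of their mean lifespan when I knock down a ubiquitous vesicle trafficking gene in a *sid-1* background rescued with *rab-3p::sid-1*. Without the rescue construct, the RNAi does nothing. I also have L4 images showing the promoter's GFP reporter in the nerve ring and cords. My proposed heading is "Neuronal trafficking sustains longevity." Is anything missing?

The natural move is to accept the larval images and negative control as proof of a neuronal site. However, *rab-3* constructs can acquire gut expression by about day 5 of adulthood, leaving most of your assay open to intestinal RNAi. Larval images come too early to show this, and worms without the construct cannot leak. Gut knockdown of a longevity gene can cost a tenth to a fifth of lifespan, enough to cover your effect, although leakage itself has not been shown to change survival.

1. Photograph reporter adults on days 1, 5 and 10, especially the posterior gut, with same-age nontransgenic controls for autofluorescence.
2. Challenge your strain with *elt-2* (gut), *bli-3* (hypodermis) and *unc-112* (muscle) RNAi, beside RNAi-competent and unrescued worms.
3. Quantify GFP silencing inside and outside neurons in old adults, since developmental tests can miss late leakage.
4. Repeat the survival experiment in *daf-2; rde-1; nhx-2p::rde-1* animals. A similar loss means the gut could explain it, while no loss despite confirmed knockdown favors neurons.

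Meanwhile, use "Longevity requires this gene in *rab-3p::sid-1*-expressing cells," and mention the aging intestine.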